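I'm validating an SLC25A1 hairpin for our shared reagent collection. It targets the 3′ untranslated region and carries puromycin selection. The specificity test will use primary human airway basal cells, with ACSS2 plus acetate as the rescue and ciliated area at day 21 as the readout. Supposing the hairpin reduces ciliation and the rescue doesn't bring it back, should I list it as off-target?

Your test replaces a downstream metabolite from a second source, and so it works only if the sources are interchangeable. They need not be. Two enzymes making one molecule probably can serve distinct pools, leaving a process starved while the cell as a whole is well stocked.

Here the process is ciliated differentiation, which draws on acetyl-CoA made from exported citrate by ACLY. A perfectly specific hairpin would be expected to fail your test, and you would discard a good reagent.

ACSS2 does raise total acetyl-CoA, but with acetate it tends to deepen the ciliation defect in these cells, so it is no stand-in for citrate. Re-express the SLC25A1 coding sequence, which your hairpin will miss, alongside transport-dead R282H at similar protein levels. Recovery with wild type alone would support specificity and implicate transport. For metabolic confirmation, express SLC13A5 to let citrate in, and compare cultures with and without added citrate. Set your pass mark at partial recovery, because that is what transporter plus citrate gives.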